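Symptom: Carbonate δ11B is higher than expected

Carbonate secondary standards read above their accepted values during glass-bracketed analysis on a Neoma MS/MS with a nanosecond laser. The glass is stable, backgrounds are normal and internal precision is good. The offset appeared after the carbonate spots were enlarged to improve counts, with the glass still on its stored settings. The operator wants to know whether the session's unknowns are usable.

Likely cause: The carbonate beam is larger than the glass beam. Here that raises δ11B, although plasma loading and older instruments would lead you to expect a decrease. The pre-cell filter removes scattered calcium and argon background but leaves this laser-induced bias.

Remedy: Treat the unknowns as suspect and rerun them. Bring the two diameters to within 10 μm, either by reducing the sample beam or by enlarging the standard's. Use a common fluence, repetition rate and mode. Avoid adjusting size to equalise ablated mass, since equal diameters suit even pellets that ablate about twice as quickly as glass. Switching to transects will not cure the offset.

Confirmation: Leave the glass beam fixed and analyse a uniform carbonate in triplicate below, at and above that diameter. Subtract the equal-diameter mean from each result. Only the larger beams should give a clear positive shift. Support for this behaviour comes from one instrument, so verify its sign and size on yours.

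If the offset persists: Clean the skimmer cone and check the secondary standards again.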